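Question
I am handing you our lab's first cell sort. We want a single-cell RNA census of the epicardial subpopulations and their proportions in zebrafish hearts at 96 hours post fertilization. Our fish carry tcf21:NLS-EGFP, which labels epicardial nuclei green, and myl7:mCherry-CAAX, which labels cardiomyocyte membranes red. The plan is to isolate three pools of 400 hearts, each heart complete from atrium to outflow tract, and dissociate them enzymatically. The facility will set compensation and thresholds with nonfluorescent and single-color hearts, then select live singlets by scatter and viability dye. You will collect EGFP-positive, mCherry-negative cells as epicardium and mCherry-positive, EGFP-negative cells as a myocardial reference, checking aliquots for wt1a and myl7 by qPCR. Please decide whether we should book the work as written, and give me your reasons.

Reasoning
A census of proportions requires each epicardial subpopulation to have a similar chance of reaching the collection tube. The question is what distinguishes collected cells from rejected ones, apart from being epicardial.

Spectral spillover could misplace cells, but the single-color controls address that. Dissection could omit a region, but every heart is complete. Low yield would mainly affect rare populations, and three pools will show the sampling variation. Reporter expression limits the census to tcf21-positive epicardium, which is a matter of definition and no reason to stop.

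The requirement to be mCherry-negative is harder to dismiss. The green label is nuclear, whereas the red label sits on membranes that tear during dissociation. Epicardial cells lying against cardiomyocytes may retain or engulf red fragments. Such a cell would be alive, have singlet scatter and be truly double-positive, so neither compensation nor doublet exclusion would resolve it. Single-color hearts cannot display this combination.

Random losses of this kind would only reduce yield. However, it is known zebrafish anatomy that ventricular epicardium covers myocardium, while the bulbus arteriosus of the outflow tract has a smooth muscle wall without myl7 expression. Its epicardium would tend to pass the gate cleanly while ventricular epicardium was preferentially discarded. The census could then exaggerate outflow tract subpopulations consistently in all three pools. The qPCR would still show high wt1a and low myl7, because it tests the purity of retained cells and says nothing about those lost.

The direction of this bias is fairly predictable, but its size is unknown. It is a credible risk to the main measurement, and discarded cells cannot be recovered by analysis.

The work should therefore not be booked as written. The epicardial gate should accept all live EGFP-positive singlets regardless of mCherry, with red intensity recorded. Before sequencing is booked, a small trial sort should put double-positive events under a microscope, to confirm that they are single green-nucleated cells bearing red fragments and to place the boundary that excludes pairs containing whole cardiomyocytes. The myocardial reference can stay as planned.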